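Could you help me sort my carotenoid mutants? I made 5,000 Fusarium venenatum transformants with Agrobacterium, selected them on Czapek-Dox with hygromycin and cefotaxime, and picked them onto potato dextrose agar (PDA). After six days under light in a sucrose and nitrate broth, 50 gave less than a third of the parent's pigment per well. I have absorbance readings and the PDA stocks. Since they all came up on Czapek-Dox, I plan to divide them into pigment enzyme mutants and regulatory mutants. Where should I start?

Start by adding a third category, mutants that cannot make a nutrient they need. Your selection may have let these auxotrophs through. The plates also held untransformed hyphae and bacteria, which may have fed them, and PDA would then have kept them alive. That feeding is an unproven explanation, but you can test directly whether each hit grows alone.

Even rare survivors matter, because a starving strain makes little pigment. Their share of hits is f × p / h, where f is their frequency in the collection, p is their chance of scoring, and h is the hit rate. Your h is 1%, and p is near one in this broth. If f were just 0.1%, they would be a tenth of your hits.

1. Purify each hit from a single spore on PDA, confirm that it is free of bacteria, and wash its spores to limit nutrient carryover.
2. Spot equal spore numbers on PDA, antibiotic-free Czapek-Dox and solidified screening medium. Include the parent, keep strains apart, and score diameter and density after a week.
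3. Test minimal medium with sucrose, glycerol, ethanol or an organic acid as the sole carbon source.
4. Call strains that thrive only on PDA candidate auxotrophs. Weakness everywhere suggests a general defect, and failure on certain carbon sources suggests a utilization defect.
5. Give candidates amino acids, vitamins or nucleobases, first pooled and then singly. Try ammonium in place of nitrate to detect assimilation defects. Poor growth alone does not identify a biosynthetic gene, since peroxisome mutants can look the same.
6. Measure dry weight and pigment in the screening broth, with and without the rescuing supplement. If both recover, the pigment loss probably follows from poor nutrition.

Report the count in each class. Look for your enzymes and regulators first among pale strains with normal biomass, and confirm each gene by complementation or independent deletion.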